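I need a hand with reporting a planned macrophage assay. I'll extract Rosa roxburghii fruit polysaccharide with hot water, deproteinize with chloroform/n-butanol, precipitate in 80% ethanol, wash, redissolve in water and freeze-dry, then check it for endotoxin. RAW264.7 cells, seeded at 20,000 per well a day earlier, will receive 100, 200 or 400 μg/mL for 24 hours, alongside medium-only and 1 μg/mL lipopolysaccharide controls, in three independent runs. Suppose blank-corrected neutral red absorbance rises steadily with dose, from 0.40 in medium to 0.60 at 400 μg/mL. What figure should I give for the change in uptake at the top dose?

I'm picturing one of these macrophages. It has had a day to attach and start dividing when the medium changes and polysaccharide arrives. Over minutes to hours its receptors may engage, and over the day it may spread and enlarge its acidic compartments. Neutral red then enters and becomes trapped in those compartments, staying through brief washes provided the cell is alive and attached.

Could it be dying instead? Chloroform and butanol should be largely gone after precipitation, washing and freeze-drying, and 400 μg/mL of a large polymer adds negligible osmotic pressure. A dead cell also loses its dye or washes away, so killing would pull the reading down. For substantial death to hide beneath a steady rise, the survivors would have to more than compensate at every dose. That seems unlikely, and modest losses would only make me underestimate uptake per cell.

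Could it simply have more neighbours? To explain the whole rise, treated wells would need 50% more cells, or about 0.6 extra doublings in 24 hours. RAW264.7 cells already divide quickly in complete medium, and activation tends to slow them, so I doubt growth accounts for all of it. It could contribute, which is why I would express the result per well. A parallel cell count or DNA measurement would be needed for a per-cell figure.

I would report a 50% increase in neutral red uptake per well at 400 μg/mL, or 1.5 times the medium control, from (0.60 − 0.40)/0.40. I'd calculate that against each run's own control, then give the mean and standard deviation of the three runs alongside the lipopolysaccharide and endotoxin results. I'd keep the label "neutral red uptake", since the dye does not directly measure particle engulfment.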